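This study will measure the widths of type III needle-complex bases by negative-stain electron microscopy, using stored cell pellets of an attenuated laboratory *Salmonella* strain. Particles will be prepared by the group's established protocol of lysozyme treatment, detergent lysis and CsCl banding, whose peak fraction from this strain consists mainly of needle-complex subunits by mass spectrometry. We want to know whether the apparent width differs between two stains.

A gradient fraction can be dominated by proteins other than the complex it was meant to collect. This happens to PorK/N rings in at least one *Porphyromonas gingivalis* strain, where a protocol with lysozyme before lysis leaves them outnumbered by OmpA-like proteins. There, the answer is to lyse first, digest the high-speed pellet in warm detergent, salt and EDTA, and pellet it again.

Our fraction consists mainly of the intended subunits, as identified by mass spectrometry. There is no swamping to correct, and an extra warm incubation and spin would risk losing particles for no expected gain.

Each independent preparation will be split between the two stains and imaged at the same calibrated magnification. An analyst working from coded images will measure side views at the widest ring, using exclusion rules fixed beforehand. We will calculate the difference in mean width within each preparation and report its average with a confidence interval, treating preparations as the replicates. All samples will be made by the established protocol, with lysozyme added before lysis.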